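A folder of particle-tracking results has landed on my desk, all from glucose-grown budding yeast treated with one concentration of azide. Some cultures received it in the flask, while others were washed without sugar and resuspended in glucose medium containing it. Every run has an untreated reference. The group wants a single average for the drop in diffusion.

One average would blend two treatments. I should expect direct addition to cut mRNP diffusion by around two thirds, and washing first by only around a third. Stronger cytosolic acidification after direct addition may explain this, although the link is only correlative. I will sort the runs by delivery and report 1 − K(treated)/K(untreated) separately for each group, with K the effective diffusion coefficient. Since those sizes rest on few particle types, I will also split one culture between both protocols and measure mobility, pH, ATP and volume. Future runs will all use one stated protocol.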